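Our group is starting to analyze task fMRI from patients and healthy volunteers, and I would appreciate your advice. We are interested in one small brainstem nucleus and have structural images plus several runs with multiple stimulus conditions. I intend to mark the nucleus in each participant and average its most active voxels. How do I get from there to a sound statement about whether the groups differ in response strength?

Your answer may depend on where you mark the border. With so few voxels, a different outline can change which peaks you average, sometimes more in patients than in volunteers. An apparent group difference can then vanish in the very same scans.

Prepare two sets of masks, one from an atlas and one drawn without knowledge of group, and specify your primary analysis in advance. Vary voxel selection separately, since the outline appears to count for more. In each mask, take the top 10% by condition-specific t-statistics and by one F-test of all conditions against baseline. Use that fixed F-selected set for condition contrasts or connectivity. As a safeguard, also select voxels in some runs and measure them in others.

For every variant, compute percent signal change as 100 × mean condition coefficient / mean baseline over identical voxels. Keep the sample and model fixed, and present group means, differences and confidence intervals. Then test whether drawn-minus-atlas amplitudes differ by group, because a lost p-value cannot show that.

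Agreement in direction and rough magnitude supports a firm statement. Disagreement makes it method-dependent, and a single outline leaves it provisional. The evidence behind this precaution is slim and offers no correction factor.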